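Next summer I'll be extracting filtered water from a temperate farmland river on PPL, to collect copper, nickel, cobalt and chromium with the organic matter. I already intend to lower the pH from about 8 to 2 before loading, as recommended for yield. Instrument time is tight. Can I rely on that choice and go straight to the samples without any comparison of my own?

I can expect acid to raise all four yields in this kind of river, but I still need one small comparison. The gain ranges from about double for copper and nickel to tens of times for chromium, and a substantial chromium blank could pass for recovered metal. I'll extract one representative water in replicate at both pH values, subtract blanks run at each, and compare every element. Then I'll process the rest at pH 2 and call the result PPL-extractable metal at that pH, with no claim about native complexes.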